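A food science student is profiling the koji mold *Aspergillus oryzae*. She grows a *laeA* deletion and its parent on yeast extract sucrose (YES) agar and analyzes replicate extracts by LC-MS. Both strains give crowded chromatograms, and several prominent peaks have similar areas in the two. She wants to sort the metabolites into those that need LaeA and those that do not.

Each peak reflects the combined effects of genotype and growth conditions, so a medium can sometimes sustain production after a regulator is lost.

**1. Can she classify the unchanged peaks as independent of LaeA?**

She can say only that LaeA is dispensable for them on YES. In the related *A. niger*, YES permits asperrubrol, atromentin and JBIR86 production without LaeA, yet each requires it on Czapek yeast autolysate (CYA) agar. Crowded chromatograms can thus understate a regulator's role.

**2. What should she do next?**

She should culture both strains on YES and the leaner CYA in parallel, extract them identically and compare areas within each medium. The *A. niger* evidence is narrow, so this pilot must establish whether koji mold behaves similarly. She should continue with whichever medium supports production in the parent while exposing dependence.

**3. How should she interpret the outcomes?**

A compound lost from the mutant only on CYA is conditionally dependent, subject to complementation and a pH check. One missing from both strains is untested there. One that rises in the mutant is also affected and belongs in her report.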